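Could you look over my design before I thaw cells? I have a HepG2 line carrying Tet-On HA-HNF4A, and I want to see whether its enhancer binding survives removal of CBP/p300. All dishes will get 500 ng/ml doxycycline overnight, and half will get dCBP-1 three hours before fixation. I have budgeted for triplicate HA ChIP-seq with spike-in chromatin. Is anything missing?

Add a pilot to set each arm's doxycycline dose. Brief CBP/p300 degradation can boost transgene expression, and surplus HNF4A could make weakened binding look unchanged. Spike-in chromatin cannot correct that. The boost has been seen in only one cell line, so test yours with a quantitative HA blot of nuclear extracts, timed exactly as planned. If the bands differ, hold the control at 500 ng/ml and run a doxycycline series with dCBP-1. Use whichever dose reproduces the control band, then verify the match in the batch you fix.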